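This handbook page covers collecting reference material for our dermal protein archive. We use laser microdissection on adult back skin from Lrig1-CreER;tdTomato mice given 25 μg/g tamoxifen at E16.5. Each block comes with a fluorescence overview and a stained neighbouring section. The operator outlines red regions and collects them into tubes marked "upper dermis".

1. Draw outlines by anatomy before consulting colour. Efficient induction also labels abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells among adipocytes, so collecting everything red mixes layers.
2. Measure red PDGFRα+ cells over total PDGFRα+ cells in each compartment. Only sparse induction stays mainly in arrector pili and dermal papilla, and dose alone cannot predict coverage.
3. Archive deep red regions separately, keeping the block, because they are expected.
4. Record each animal's reticular fraction, since its usual size is poorly established.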